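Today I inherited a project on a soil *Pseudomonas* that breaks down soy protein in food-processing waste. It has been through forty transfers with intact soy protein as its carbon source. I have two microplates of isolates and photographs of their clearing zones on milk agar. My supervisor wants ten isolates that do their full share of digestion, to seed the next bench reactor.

The usual choice would be the ten biggest halos, but clearing mostly shows the first cuts in a protein. In casein-evolved *P. aeruginosa*, rpoS mutants clear milk perfectly well while depending on neighbours for a secreted aminopeptidase. They can approach one cell in four. If my organism behaves similarly, I could seed the reactor with dependants.

So I need to challenge the good-looking isolates. I'll stamp them onto M9 agar without ammonium, supplying 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the only nitrogen. Faint or absent growth at 24 hours suggests RpoS loss.

Can I trust that here? It rests on PAO1 alone, and its mechanism is unexplained. I'll first see whether our ancestor grows and a known rpoS mutant of it fails, adjusting incubation to suit the species.

The deciding test is soy protein itself. Each finalist must grow well alone, judged by ln(final CFU/initial CFU)/time against the ancestor. I'll call a poor grower a cheater only if a marked version also gains on a producer from a 1:99 start.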